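How much still happens after you switch something off? Psychologists measuring unconscious movement learning ask volunteers to stop deliberately correcting for a rotated cursor. Some correction probably continues, and because people use more strategy when they meet the task again, their unconscious learning can seem to improve when it hasn't.

Protein researchers try to prevent the maturation of GDF15, a secreted signal, by mutating the place where it is cut. One cell line releases mature-sized protein anyway, possibly using another site. The mechanisms are unrelated, but in each case an intervention gets credit for being complete.

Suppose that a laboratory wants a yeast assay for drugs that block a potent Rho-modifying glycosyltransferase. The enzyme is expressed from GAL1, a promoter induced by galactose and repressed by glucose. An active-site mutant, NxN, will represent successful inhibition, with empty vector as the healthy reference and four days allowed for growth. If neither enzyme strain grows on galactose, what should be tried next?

This benchmark assumes perfect disabling, and an imperfectly disabled process can still produce a sizeable signal when pushed hard. The mutation is like the altered cutting site, while induction, like the volunteers' larger strategy, enlarges whatever gets through. The laboratory might decide that blocking catalysis can't protect cells, and abandon a useful assay.

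The next step is to look at glucose, often regarded as a mere loading check. Wild type can inhibit yeast even there, probably because a few molecules escape repression and each modifies many targets. NxN can grow on glucose yet fail on galactose, so that failure doesn't make catalysis irrelevant. Adjust fresh cultures to an optical density of 1.0 at 600 nm, and spot fivefold dilutions on both sugars. If only wild type struggles on glucose, develop the assay there. If both thrive, try intermediate expression with an adjustable promoter.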